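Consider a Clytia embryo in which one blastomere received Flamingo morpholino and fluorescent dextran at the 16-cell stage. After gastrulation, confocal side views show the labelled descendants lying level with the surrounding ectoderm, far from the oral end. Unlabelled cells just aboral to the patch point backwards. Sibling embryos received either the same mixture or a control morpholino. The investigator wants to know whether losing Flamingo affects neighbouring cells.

Dismissing this reversal as a healing artefact would throw away a useful observation. That concern arises when transplanted tissue integrates incompletely, leaving a raised rosette encircled by stretched cells. Such a structure can act as an aboral pole on its own, as can a protrusion produced without surgery. Here the patch arose by cell division and lies level with its surroundings, so the ordinary analysis applies.

For each cell, draw the vector from apical centroid to basal body and calculate θ = atan2(Δy, Δx). Tally vectors shorter than 1 µm separately as unpolarised. Express the other angles relative to the oral direction, and group them into the patch and its oral, lateral and aboral surroundings. Each group's circular mean is atan2(Σsin θ, Σcos θ). Compare means and spreads with the control siblings, counting each embryo once.

If aboral reversal recurs, spares the other neighbours and is absent from controls, conclude that Flamingo depletion alters the polarity of cells outside the patch.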